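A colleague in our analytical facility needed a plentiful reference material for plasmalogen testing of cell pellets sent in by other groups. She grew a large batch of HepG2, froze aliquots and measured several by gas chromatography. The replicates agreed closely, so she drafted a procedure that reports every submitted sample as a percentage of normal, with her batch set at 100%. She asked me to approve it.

A plasmalogen value is only low or normal relative to its reference, and HepG2 cells can themselves be very low. Close replicates establish precision alone. If this batch is low, a deficient sample could be reported as healthy.

The procedure should define normal with control skin fibroblasts included in each assay. She should divide C16:0 dimethylacetal by C16:0 fatty acid methyl ester, do likewise for C18:0, and compare submitted samples with the fibroblast ratios. HepG2 levels differ between laboratories, so only measuring her batch beside those fibroblasts will show where it stands. It can still track drift between runs if its peaks are reliably measurable.

Substituting the immortalized hepatocyte line IHH would not help. That line lacks PEX7, the receptor that brings alkyl-DHAP synthase and other PTS2-targeted proteins into peroxisomes, and is markedly short of plasmalogens despite normal catalase staining. HepG2 remains suitable for PTS2 import and phytanic acid α-oxidation, but that does not establish its plasmalogen content.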